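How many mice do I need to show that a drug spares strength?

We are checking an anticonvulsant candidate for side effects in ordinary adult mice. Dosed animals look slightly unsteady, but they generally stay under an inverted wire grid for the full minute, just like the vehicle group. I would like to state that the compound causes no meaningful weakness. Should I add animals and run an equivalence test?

Equivalent grid times would not establish equivalent strength at any sample size. An impaired mouse can sit out the minute almost motionless, secured by its hind paws and tail, while a healthy one spends it climbing.

Video both groups and score time in motion, paw hooking and tail wrapping. Since your animals reach the cutoff, also hang them from one metal rod (3 mm diameter, about 90 cm between posts, roughly 60 cm over padding). Run three trials capped at 60 seconds. Besides fall time, note which mice bring their hind paws up and travel, and which merely dangle. Getting to a post is a pass, however quickly it happens. Test each trial separately using Welch's test, or censor passes if there are many.

This advice comes from one mutant line, so pilot it with your drug. Most vehicle mice should manage after practice, and the footage should explain any time difference. Poor coordination or trunk control can also cause falls.

For now, report that hang time did not differ, that compensation or the cutoff could hide weakness, and that strength is unresolved.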